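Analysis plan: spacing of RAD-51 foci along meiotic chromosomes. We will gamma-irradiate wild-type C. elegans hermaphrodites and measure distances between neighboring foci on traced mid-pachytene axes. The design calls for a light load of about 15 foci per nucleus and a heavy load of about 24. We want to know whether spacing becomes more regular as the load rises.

**Dose selection.** Doses will come from measured focus counts. The standard 2.3 breaks per nucleus per Gy would leave both groups short, since these nuclei add only about 0.7 foci per Gy over 10 to 30 Gy. Because laboratories obtain different yields, we will first stain 0, 10 and 30 Gy samples together and score about six gonads from each.

Given a slope close to 0.7, starting doses will be (target − 5) / 0.7, or about 14 and 27 Gy. With any other slope, we will use our fitted curve.

**Scoring.** Worms will be irradiated 22 to 24 hours after L4 and fixed an hour afterward. We will count in deconvolved three-dimensional stacks with 0.2 micrometer steps. Each merged track will count as its length divided by the mean diameter of a single focus.

**Reporting.** Loads will be expressed as foci per nucleus, since their correspondence to breaks is unproven.

**Upper limit.** About 80% of foci normally occupy the chromosome arms, a preference that disappears by 60 Gy. That shift would confound spacing, so no group will receive more than 30 Gy.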